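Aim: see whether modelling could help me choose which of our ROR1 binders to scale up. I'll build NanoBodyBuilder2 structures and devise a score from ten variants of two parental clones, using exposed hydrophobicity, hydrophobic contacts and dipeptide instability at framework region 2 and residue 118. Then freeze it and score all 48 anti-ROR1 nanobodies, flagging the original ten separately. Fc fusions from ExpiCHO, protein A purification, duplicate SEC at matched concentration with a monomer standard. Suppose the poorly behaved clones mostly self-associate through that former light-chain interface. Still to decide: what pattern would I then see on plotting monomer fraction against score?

My first question is what separates the ten training variants from the other 38. They come from just two parents, so the score could partly learn family quirks, such as a CDR3 that shields framework region 2. That would loosen the fit elsewhere, but the features describe the very surface assumed to drive association, and freezing the score and flagging the ten will expose any overfitting.

Could using only ROR1 binders manufacture a trend? Some shared binding feature would have to track both score and aggregation more strongly than the interface does. With no antigen in the SEC run and the mechanism stipulated, I find that unlikely. Besides, these binders are the population being chosen from.

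I also notice that the models are lone domains, while the samples are Fc dimers. Avidity won't cancel exactly, but with a common format it should mostly amplify stickiness without reversing the ranking.

So, with higher scores meaning greater liability, I expect monomer fraction to fall as score rises: low scorers clustered near fully monomeric, and high scorers spreading downwards, with some exceptions. The original ten will probably fit best. A looser trend among the other 38 would justify prioritising low scorers for scale-up.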